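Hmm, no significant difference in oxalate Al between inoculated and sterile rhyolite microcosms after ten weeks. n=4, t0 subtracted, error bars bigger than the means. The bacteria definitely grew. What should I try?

Most likely any effect is buried in the background, since rhyolite weathers slowly and you're subtracting two similar numbers. Compare final inoculated and sterile values directly, because a shared t0 adds nothing to that test. Freshly crushed rock can also lose extractability as it leaches, so subtracting t0 may understate new Al precipitates.

Then extract three well-mixed portions from one microcosm. If they scatter as much as your replicates, use larger subsamples in a single batch. If they agree, the variation is between microcosms, and you need around eight per treatment.

I'd also measure pH, Si and Al in any saved filtered liquid, against medium blanks. Dissolved Si is usually more sensitive, and organic acids can keep Al in solution.

If that's flat too, report the confidence interval and rerun for longer with finer, washed rock in weakly buffered medium lacking K, so the bacteria need the rock. Finer rock may raise the oxalate background even after washing, so keep matched sterile controls.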